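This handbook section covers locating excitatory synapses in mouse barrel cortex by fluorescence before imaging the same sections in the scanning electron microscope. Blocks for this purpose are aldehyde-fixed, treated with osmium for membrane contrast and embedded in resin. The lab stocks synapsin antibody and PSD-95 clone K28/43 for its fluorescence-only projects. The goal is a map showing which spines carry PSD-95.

A map made straight from the stock antibody would mark many false synapses, because K28/43 labels osmicated tissue densely and nonspecifically. A processing change can ruin one clone while sparing others from the same immunization.

1. Obtain K28/38, K28/74, K28/86 and K28/91, since these siblings work after osmium.
2. Keep the embedding protocol while you test them. Weaker fixation can compromise other targets, and removing resin damages the ultrastructure you want to image.
3. Titrate each on serial 70 nm sections from the project's own osmicated blocks. Blots and differently prepared sections predict performance poorly.
4. Co-label with synapsin and an independent PSD-95 antibody that tolerates this preparation. Real puncta generally cross at least two sections, face a terminal and spare nuclei.
5. Using the reference marker to define synapses, calculate synapses detected per volume and synapses detected divided by all the clone's puncta. Choose on both, because indiscriminate staining hits many synapses by chance.
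6. Repeat the selection whenever tissue history changes. K28/43 also fails in autopsy cortex, even without osmium.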